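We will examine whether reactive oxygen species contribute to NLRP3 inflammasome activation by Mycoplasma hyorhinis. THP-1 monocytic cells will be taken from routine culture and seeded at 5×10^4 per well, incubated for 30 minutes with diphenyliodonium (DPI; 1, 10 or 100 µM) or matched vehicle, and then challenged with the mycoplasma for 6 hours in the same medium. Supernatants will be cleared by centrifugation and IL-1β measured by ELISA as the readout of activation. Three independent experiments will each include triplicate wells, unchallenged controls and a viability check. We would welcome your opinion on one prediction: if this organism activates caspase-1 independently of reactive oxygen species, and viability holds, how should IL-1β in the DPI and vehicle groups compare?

Let's start with what is in the well. We have THP-1 cells straight from routine culture, holding very little pro-IL-1β. The mycoplasma therefore has two jobs: inducing the precursor and more NLRP3 through TLR2 and NF-κB, and then activating caspase-1. Our ELISA depends on both.

Now we add DPI before either has begun and leave it there. It inhibits flavoenzymes broadly, including mitochondrial complex I, and can dampen the inflammatory gene expression that supplies the precursor. Could that be large enough to matter? With no stockpile, halving precursor synthesis could roughly halve secretion even with caspase-1 working normally. Substantial suppression is plausible at 10 µM and likely at 100 µM, and the cells can remain viable throughout.

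The mycoplasma also sits in DPI, which may inhibit its own flavoenzymes. That is probably secondary, because its lipoproteins stimulate TLR2 whether or not it is metabolically active. Any solvent effect is covered by our matched vehicle.

So we should expect less IL-1β with DPI than with vehicle, probably falling with dose, even if caspase-1 activation is entirely independent of reactive oxygen species. A decrease would not distinguish the two hypotheses. To separate them, we can prime first, for example with Pam3CSK4 for about three hours, and then add DPI and the organism. We should confirm comparable pro-IL-1β and NLRP3 in lysates and measure cleaved caspase-1 directly. TNF from the original design would also help reveal a general block of induction.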